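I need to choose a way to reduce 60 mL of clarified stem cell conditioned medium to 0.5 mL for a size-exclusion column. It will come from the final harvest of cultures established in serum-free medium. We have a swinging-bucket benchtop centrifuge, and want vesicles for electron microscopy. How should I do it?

Bovine serum vesicles would be most people's first concern, but these cultures get no serum. The customary tool is a 100 kDa concentrator, which divides a mixture by size, so proteins get caught along with particles. That does harm when cells must live on what passes through: serum treated this way loses enough protein and growth factors to slow stem cells, even though they stay viable.

My cells will have finished their work before the membrane is used. I'm keeping the retained fraction, and nothing will be fed the filtrate. Vesicles are much larger than the pores, and the column will separate them from most soluble protein. I'll use the ordinary 100 kDa unit, spin down to 0.5 mL, and load the retentate.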